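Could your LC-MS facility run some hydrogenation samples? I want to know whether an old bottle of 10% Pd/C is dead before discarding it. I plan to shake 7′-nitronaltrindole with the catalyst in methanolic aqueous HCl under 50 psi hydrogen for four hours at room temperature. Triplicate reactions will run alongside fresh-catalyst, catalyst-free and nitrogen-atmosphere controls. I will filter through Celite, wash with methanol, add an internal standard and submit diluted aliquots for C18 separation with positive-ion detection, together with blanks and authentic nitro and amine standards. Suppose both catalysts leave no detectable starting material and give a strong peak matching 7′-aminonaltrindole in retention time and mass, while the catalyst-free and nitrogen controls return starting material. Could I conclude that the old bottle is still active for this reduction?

We need to ask whether anything besides working catalyst could put that amine peak in the old-bottle samples. Carbon and Celite can retain an aromatic, basic compound, and two batches of carbon may retain different amounts. An internal standard added after filtration would not correct that loss, so disappearance of starting material alone would be weak evidence. However, we also have a strong product peak, which adsorption cannot create.

Could the instrument make the product? Nitroarenes can undergo some reduction in an ion source, but that signal would appear at the nitro compound's retention time and in the controls too. Matching the authentic amine in retention time and mass deals with this, while the blanks cover carryover. The two compounds probably ionize differently, but we are not calculating a yield from their peak ratio. A hydroxylamine intermediate, a reduced indole or a hydrogenolysed cyclopropyl ring would each have a different mass.

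We might also suspect palladium left in the shaker vessel, or reduction by exposed metal in the acid. Either should produce amine in the catalyst-free control, which instead returns starting material. The nitrogen control shows that hydrogen is required, and both controls argue against amine already contaminating the substrate.

Finally, four hours at 50 psi may be generous for an aromatic nitro reduction. A partly deactivated catalyst could finish late while the fresh one finishes early, and the final samples would look identical. Different water contents could also mean that equal weights deliver unequal amounts of palladium. Those points would matter if we claimed equal activity, but you are asking only whether the old bottle still performs this reaction under these conditions.

I would go ahead as planned, and these are routine samples for LC-MS. Given the results you describe, the risk of mistaking dead catalyst for active catalyst is very small, and I would be confident that the old bottle remains active for this reduction at the loading tested.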